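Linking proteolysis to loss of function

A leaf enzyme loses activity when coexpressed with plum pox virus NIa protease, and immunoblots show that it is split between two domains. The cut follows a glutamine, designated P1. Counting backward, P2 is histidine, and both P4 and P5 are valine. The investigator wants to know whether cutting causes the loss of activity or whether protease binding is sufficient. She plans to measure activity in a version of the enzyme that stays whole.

The activity comparison means something only if the variant really stays whole. Replacing glutamine alone with alanine may fail here. The probable reason is that alanine suits P1′, the position after a cut, so the protease can move one residue upstream and use the old P5 valine as P4. Continued cutting would then be mistaken for inhibition by binding.

List the mutant residues from P8 to P3′ and consider cuts displaced by one or two positions in either direction. Suspect any that pair a P4 valine with alanine, serine, glycine or threonine at P1′. When the upstream register fits, as here, replace both P2 and P1 with alanine and scan again.

Before measuring activity, blot the wild type and both mutants, tagged at each end, with active and inactive protease. Require an absence of fragments, because full-length protein also survives partial digestion. This check matters because the remedy has little evidence behind it and is unproven for the plum pox protease. Use only a variant that passes.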